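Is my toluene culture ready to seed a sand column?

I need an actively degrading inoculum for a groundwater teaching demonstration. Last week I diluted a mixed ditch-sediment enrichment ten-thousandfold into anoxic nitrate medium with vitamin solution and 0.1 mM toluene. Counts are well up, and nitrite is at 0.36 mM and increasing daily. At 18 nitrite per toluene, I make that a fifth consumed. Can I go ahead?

Measure the toluene first, because it could nearly all still be there. A very dilute community can grow and make substantial nitrite before its hydrocarbon degraders become active, apparently by using additives such as vitamins. This happens with benzene, where degradation can begin only as the nitrite rise slows. Extending that to toluene is an inference, so test it.

Follow several replicates by headspace GC, alongside controls with no inoculum, no toluene and no vitamins. Measure nitrate and nitrite in those same bottles. If nitrite climbs similarly without toluene, something else is feeding your cells. Also plot nitrite formed against nitrate lost, and check whether toluene starts disappearing when the slope slips below one.

Don't just subtract the blank and divide by 18, since further reduction of nitrite would hide consumption. For a cross-check assuming denitrification, use electrons = 2 × nitrite formed + 5 × (nitrate lost − nitrite formed). The excess over toluene-free bottles should approach 36 per toluene consumed, minus what goes into biomass.

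Seed your column from a bottle with confirmed toluene loss.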